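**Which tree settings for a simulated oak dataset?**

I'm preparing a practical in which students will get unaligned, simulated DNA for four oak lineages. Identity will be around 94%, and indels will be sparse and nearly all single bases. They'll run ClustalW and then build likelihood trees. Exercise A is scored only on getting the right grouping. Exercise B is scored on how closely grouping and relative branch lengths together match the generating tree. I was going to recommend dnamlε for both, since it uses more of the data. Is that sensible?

**Best answer**

Treat gaps as missing data in A, and keep dnamlε for B.

Your reasoning would hold for both exercises if the students had the simulator's own alignment. They will have ClustalW's reconstruction, though, and even at 94% identity its errors wipe out the indel model's edge in finding the right grouping. Expect a tie or a slight deficit, however tidy the alignment looks.

The advantage on a score combining grouping with relative branch lengths does survive ClustalW. With your mostly single-base indels, expect about a tenth less error. Keep the indels that short, because gaps of mostly three bases, or a tail of longer ones, worsen that score and would make missing data the choice for both exercises.

If you later switch aligners, the ranking could change. In that case, generate a few hundred comparable families, remove their gaps, realign them with the new program, and score both methods against the generating trees.

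For this year's handout, specify gaps as missing under A and dnamlε under B.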